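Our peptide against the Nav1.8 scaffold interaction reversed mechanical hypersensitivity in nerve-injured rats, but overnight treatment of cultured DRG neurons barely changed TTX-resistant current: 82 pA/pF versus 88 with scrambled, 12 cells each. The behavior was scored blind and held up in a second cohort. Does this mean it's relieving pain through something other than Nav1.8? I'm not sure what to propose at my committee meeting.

Not necessarily. The behavior looks solid, but your cultures may not reproduce the conditions in which the peptide works. I'd consider these explanations, in order:

1. The interaction matters mainly after injury or sensitization. If your scaffold is ankyrin-3, an active peptide can look inert in resting neurons, probably because ankyrin retains the extra channels that PKA sends to the surface. Other scaffolds may differ, so test both states. If your cultures came from naive rats, pretreat for 24 hours, then add 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Confirm that this raises conductance in scrambled controls. Also repeat with ipsilateral neurons from injured and sham animals, recording within 24 hours.
2. The effect is axonal. Nav1.8 accumulates in peripheral axons after injury, which somatic recordings miss. Try nerve immunostaining or TTX-resistant compound action potentials.
3. Too little peptide survives overnight or enters the cells. Check uptake and try a short exposure or pipette delivery.
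4. You missed a modest effect. With typical DRG variability, 12 cells per group could miss a 25% reduction, so calculate the confidence interval.

I'd propose the cAMP test first, then dosing injured rats as before, collecting tissue at peak analgesia, and measuring current alongside the interaction itself, by co-immunoprecipitation or proximity ligation. Include inactivation curves and firing, since peak current can hide gating changes, and power the study by animal.

If the interaction is disrupted but both somatic and axonal Nav1.8 function are unchanged in injured neurons, pursue the scaffold's other partners. Persistent analgesia in Nav1.8 knockouts would be the strongest evidence for another target, provided they still develop hypersensitivity.

Tell your committee that the analgesia replicates, the mechanism is open, and these experiments separate the possibilities.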